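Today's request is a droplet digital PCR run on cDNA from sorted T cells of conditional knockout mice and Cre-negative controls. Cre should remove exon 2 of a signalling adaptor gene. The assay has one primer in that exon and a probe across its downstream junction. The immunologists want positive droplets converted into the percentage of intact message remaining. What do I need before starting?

Both primers and the probe recognise only spliced sequence, which a retrocopy, an mRNA reinserted into the genome, can also carry. Its RNA could light up droplets after complete deletion, yield a normal-sized amplicon and leave no-RT wells empty. I'll therefore search mouse assemblies with the mRNA for intronless matches first. If any fit, I'll move the primers' 3' ends onto parent-specific bases. I'll also amplify knockout cDNA in bulk, sequence several clones of any product and match them to loci. Only parental signal belongs in my percentage.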